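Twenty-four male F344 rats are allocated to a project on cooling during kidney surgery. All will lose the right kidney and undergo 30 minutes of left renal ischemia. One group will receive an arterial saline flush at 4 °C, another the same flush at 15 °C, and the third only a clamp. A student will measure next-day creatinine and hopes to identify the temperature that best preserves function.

**1. How are the groups likely to rank?**

Expect clamping alone to do best, causing mild injury that is easing by day 3. Both saline groups may peak higher and remain injured through day 5, with little difference between them. Cold does not make saline protective.

**2. Would matching saline results show that temperature is irrelevant?**

No, because the value of cooling depends on the fluid. Add HTK preservation solution at both temperatures. It should cause less injury than saline and perform best at 4 °C, making that the preferred flush. Whether it outperforms no flush remains unsettled.

**3. How should the student verify this?**

Support is narrow and results differ among laboratories, so a local test is needed. Add shams and an unflushed vessel-repair group, keeping ischemia equal wherever it is applied. Measure creatinine and urea at baseline and days 1, 3 and 5, with histology on those postoperative days. Recalculate group size as 16(s/d)² + 1 plus losses, using a pilot's day 1 difference d and standard deviation s, and test two-sided.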